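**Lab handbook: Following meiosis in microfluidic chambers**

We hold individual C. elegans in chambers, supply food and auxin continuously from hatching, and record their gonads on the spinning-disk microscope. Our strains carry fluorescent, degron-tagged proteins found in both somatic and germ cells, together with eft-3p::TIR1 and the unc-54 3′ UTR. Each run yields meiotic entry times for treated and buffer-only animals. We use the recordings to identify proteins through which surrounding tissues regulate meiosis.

1. Measure each target in germ cells under the actual chamber treatment. This driver can strongly deplete germline protein, so altered timing alone cannot establish somatic action. Evidence is limited to one target and labs disagree, so check every strain.
2. Select the gonad's middle plane using an independent germline marker, and average about three distal regions. The marker remains visible when the target disappears.
3. Calculate (test − background)/(reference − background) for each driver, with and without auxin. Use untagged driver-and-marker animals for background and tagged animals lacking TIR1 for reference, because buffer-only animals may already be depleted.
4. Run sun-1p::TIR1 to test germline function. A negative result excludes germline loss as a sufficient cause only if depletion matches or exceeds that with eft-3p.
5. Run ges-1p and lim-7p drivers to test intestine and sheath, verifying germline preservation.
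6. Compare germline-restricted and whole-animal RNAi for independent support.
7. Record somatic action only when somatic depletion changes timing with germline protein preserved. An unverified eft-3p result leaves the site unresolved.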